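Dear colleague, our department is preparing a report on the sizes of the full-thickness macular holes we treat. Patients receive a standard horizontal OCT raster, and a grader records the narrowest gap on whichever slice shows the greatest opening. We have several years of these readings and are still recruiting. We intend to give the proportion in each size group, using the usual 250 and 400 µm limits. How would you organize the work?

A straight tally would put too many holes in the smaller groups, misplacing perhaps one in five. A hole should be sized at its waist along its widest meridian, and horizontal slices miss that direction about three quarters of the time.

Begin with the archive. Preserve every original reading and its scan mode, then add 45 to 50 µm to estimate the likely group. Pay most attention to readings of roughly 210 to 250 and 360 to 400 µm, which more likely belong in the next group. Exempt any holes shown to be round.

For new patients, add about 24 radial sections centered on the hole. Identify the widest meridian at 1:1 µm scaling and record its narrowest gap, parallel to the pigment epithelium, without correction.

Continue taking the raster too. The suggested offset has had little validation and probably shrinks with denser scans, so replace it with your own mean radial-minus-horizontal difference, checking whether that depends on size. Finally, use the unadjusted horizontal figures for any comparison with trials that measured that way.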